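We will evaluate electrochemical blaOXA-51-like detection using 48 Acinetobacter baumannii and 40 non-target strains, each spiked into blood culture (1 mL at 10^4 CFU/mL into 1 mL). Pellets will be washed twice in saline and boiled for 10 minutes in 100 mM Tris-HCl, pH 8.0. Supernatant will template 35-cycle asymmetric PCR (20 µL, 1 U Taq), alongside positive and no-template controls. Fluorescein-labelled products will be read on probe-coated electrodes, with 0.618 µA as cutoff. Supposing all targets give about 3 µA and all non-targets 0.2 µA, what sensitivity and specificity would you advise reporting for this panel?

Your electrode reports fluorescein-labelled material retained by the probe, so the first question is whether anything besides the right amplicon could produce that current. Labelled primer or nonspecific product could stick, and blood residue could add background, particularly if detection uses peroxidase. However, your 40 non-targets pass through the same matrix, extraction and PCR, so they show what happens when the gene is absent. They give 0.2 µA, about a third of the cutoff. Background would need to be roughly fifteen times higher to explain the target signal, and would have to occur only in A. baumannii samples.

Signal could also be hidden, since haem and the polyanetholesulfonate in many blood culture bottles inhibit Taq and can survive simple washing and boiling. That matters with a modest input of 5,000 CFU/mL after mixing. Yet every target gives about 3 µA, nearly five times the cutoff, so any inhibition has cost you no positives. Selective failure of the identically processed non-target reactions is implausible.

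Provided the controls behave and the cutoff was fixed beforehand, I would report 100% sensitivity (48/48, exact 95% confidence interval 92.6 to 100%) and 100% specificity (40/40, 91.2 to 100%). Describe these as analytical results for identifying A. baumannii in this spiked blood culture panel at the stated concentration, and list the non-target species tested.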